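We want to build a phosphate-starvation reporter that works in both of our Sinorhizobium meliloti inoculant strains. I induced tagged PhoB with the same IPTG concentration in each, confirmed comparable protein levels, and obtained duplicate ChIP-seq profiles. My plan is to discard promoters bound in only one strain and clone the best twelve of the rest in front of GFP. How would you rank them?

Peak lists like yours arise when occupancy lifts a site above a cutoff, and occupancy can depend on phosphorylation as well as abundance. Identically grown strains can differ about fivefold in phosphorylated fraction. Either strain may then lack shared peaks, so your filter could discard useful promoters.

Before ranking, run replicated ChIP-seq on both strains at a low IPTG dose giving clean peaks and at roughly four times that dose, with untagged and uninduced controls. Confirm that PhoB increases. Run cold, unboiled extracts on Phos-tag gels beside a heated control, and calculate shifted signal divided by total signal.

Retain promoters that pass the same thresholds in each strain at either dose. Compare their individual enrichments alongside phosphorylation, treating non-promoter peaks separately, since a longer list need not mean greater activity. Favor promoters bound at low induction whose expression changes in phoB mutants, because high induction shows only where PhoB can bind.

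Support for this approach is limited and reports disagree, so test a few recovered promoters in both strains at native PhoB levels.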